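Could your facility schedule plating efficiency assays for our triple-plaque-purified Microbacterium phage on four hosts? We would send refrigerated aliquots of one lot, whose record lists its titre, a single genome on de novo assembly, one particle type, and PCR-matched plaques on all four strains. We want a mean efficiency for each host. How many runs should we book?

Comparing hosts assumes that the same agent is being counted on each. A mixed sample breaks that assumption, because different members can supply different counts. Three plaque purifications can leave two unrelated phages together, and replication would then merely refine a misleading ratio.

That requires a second phage contributing plaques. Your record covers the very lot we will use, and its genome, particles and plaques all point to one phage, so no further purity work is needed. Book three runs on separate days with fresh host cultures. We will plate duplicate dilutions, divide each titre by that day's titre on the reference host, and report the efficiencies as your phage's own.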